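One substitution disables proofreading in the enzyme that loads isoleucine onto transfer RNA. I read that it can also slow loading severalfold, although loading happens at a distant site. Nobody knows why, and the slowing is easily blamed on lost proofreading.

My other reading concerned yeast. Deleting the adhesion gene FLO11 smooths colonies and changes many genes' expression, possibly through feedback, yet an equally smooth mutant changes few. Both alterations do two things, and the intended one gets all the credit.

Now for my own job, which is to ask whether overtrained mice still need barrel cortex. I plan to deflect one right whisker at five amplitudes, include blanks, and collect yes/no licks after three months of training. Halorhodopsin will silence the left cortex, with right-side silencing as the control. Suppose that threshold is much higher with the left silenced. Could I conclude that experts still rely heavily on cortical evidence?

My alteration might do two things as well. Whisker evidence is my intended target, like proofreading or colony shape. The unintended casualty could be an even-handed decision. Contralateral silencing can push mice toward "no" and ipsilateral silencing toward "yes", probably by unbalancing competing circuits downstream. Threshold mixes bias with sensitivity, so my control could widen the gap, and I might claim heavy reliance where little remains. Labs disagree about this effect, so I must check my own mice.

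Unlike the yeast case, the cleaner manipulation here may be a bigger one. I will run contralateral, ipsilateral and bilateral silencing, with equal light per site, and fit bias and slope for each against laser-off. If opposite shifts in bias and false alarms cancel bilaterally, the remaining sensitivity loss will be my estimate of what experts still need.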